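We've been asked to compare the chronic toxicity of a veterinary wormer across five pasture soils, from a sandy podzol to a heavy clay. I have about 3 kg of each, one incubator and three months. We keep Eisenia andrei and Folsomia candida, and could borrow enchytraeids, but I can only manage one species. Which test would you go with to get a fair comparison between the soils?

I'd use Folsomia candida in the 28-day reproduction test (OECD 232). It copes with a wider range of textures and acidity than Eisenia andrei, which may barely breed in your podzol or clay. It also needs only 30 g per vessel, whereas 3 kg fills just six earthworm boxes.

Run a range-finder in all five soils first, which also shows whether each control reaches 100 juveniles. Then use eight concentrations with four replicates and eight controls, about 1.2 kg per soil, plus solvent controls if you spike in acetone. Add ten animals aged 9 to 12 days and incubate at 20 °C. Keep each soil at its natural pH and about 50% of its own water holding capacity.

Run all the soils together, rotating shelf positions. If 200 or more vessels won't fit, split the replicates over two runs with every soil in both. Compare EC50s calculated against each soil's own control, and measure organic carbon, since sorption will probably explain much of the difference.

The main exception is the type of wormer. Springtails are sensitive to avermectins such as ivermectin, but benzimidazoles tend to hit annelids harder, so for those I'd borrow Enchytraeus crypticus, provided it breeds in the podzol. Photograph the floated springtails and count later, so that you can end a whole run in a day or two.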